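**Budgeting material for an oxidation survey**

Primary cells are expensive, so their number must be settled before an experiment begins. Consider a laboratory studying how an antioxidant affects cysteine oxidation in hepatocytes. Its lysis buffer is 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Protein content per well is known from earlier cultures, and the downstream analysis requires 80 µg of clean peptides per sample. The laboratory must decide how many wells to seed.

Plan on about 200 µg of protein per sample, cleaned by SP3 directly at pH 6.0. In this technique, ethanol drives protein onto carboxylate magnetic beads. Allow for capture of around 90% or higher and an overall peptide yield near one half. The required input is the peptide target divided by overall yield, here 80 ÷ 0.5 = 160 µg, so 200 µg leaves a margin. Divide that by the protein per well and round up.

A planner who reasons from native solubility, or from repulsion between beads and SDS-coated protein, may assume that most material stays dissolved. That leads to buying several times too many cells, or to raising the pH and sacrificing protection against artificial oxidation. Denatured protein binds well from this buffer, probably because ethanol promotes aggregation and weakens detergent binding while the buffer screens charge.

1. Lyse with 100 mM N-ethylmaleimide, leaving it out of total-thiol controls. It requires no extra allowance of cells.
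2. Shear the DNA and hold at 55 °C for 30 minutes.
3. Mix 200 µg of protein in 200 µl with 40 µl of a 50 µg/µl bead suspension for five minutes.
4. Bring the ethanol to about 63% by adding 400 µl of absolute ethanol, and shake for five minutes.
5. Stand the tube on a magnet for two minutes and set the supernatant aside.
6. Give the beads two washes in 80% ethanol.
7. Digest on the beads in 50 mM HEPES, pH 7.7, using both trypsin and Lys-C at 1:100 by mass each to limit missed cleavages.
8. Recover the peptides, repeat the elution, combine and measure the yield.

Confirm the budget on spare lysate before ordering. Measure the supernatant against standards in the same liquid, multiply concentration by volume, and divide by the input mass. If the result far exceeds 10–20%, investigate assay background, ethanol content, bead dose and shearing first. The evidence spans few sample types, so more acidic buffers, very dilute extracts and unusual proteins need their own pilot.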